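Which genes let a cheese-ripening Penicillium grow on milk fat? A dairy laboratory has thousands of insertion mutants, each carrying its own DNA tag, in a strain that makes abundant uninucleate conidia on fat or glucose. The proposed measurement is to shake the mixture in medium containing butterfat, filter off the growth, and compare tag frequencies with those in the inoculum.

A quick ranking of those ratios could mistake unlucky germlings for defective mutants. Each log ratio sums genotype and chance, and hyphae, which never remix, may amplify chance. Conidia repackage nuclei into mixable particles, so inoculate butterfat agar and collect the next spore generation. Expect replicate correlations near 0.6 instead of 0.1.

Each gene's mean log2(final/initial frequency) now combines fat use with sporulation. Parallel glucose plates estimate general sporulation ability, so demand depletion against both those plates and the inoculum. The mechanism and its generality remain uncertain, so compare pilot replicates first.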